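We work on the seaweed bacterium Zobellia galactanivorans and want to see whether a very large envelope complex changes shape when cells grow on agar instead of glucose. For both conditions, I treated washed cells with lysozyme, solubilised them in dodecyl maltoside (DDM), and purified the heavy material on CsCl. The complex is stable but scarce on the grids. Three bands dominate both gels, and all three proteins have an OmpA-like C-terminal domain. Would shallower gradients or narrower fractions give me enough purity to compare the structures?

The shared domain is your clue, because it binds peptidoglycan. Lysozyme probably left pieces of wall in your whole cells, and each piece can carry many proteins into the same fractions as your complex. Finer fractionation leaves those particles intact, so I would take them apart first.

Skip the initial enzyme treatment. Lyse for 45 minutes on ice in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂ and 1% DDM, with nuclease and protease inhibitors. Remove debris at 10,000 × g, then spin the supernatant for 40 minutes at 140,000 × g.

Now comes the essential change. Take up the pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA and protease inhibitors, and give it 0.5 mg/mL lysozyme for 15 minutes at 37 °C. Ultracentrifuge again and load only the resuspended pellet on your gradient.

This may not transfer to Zobellia, so try both sequences on one harvest. If it works, your three bands will shift into the supernatant after digestion.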